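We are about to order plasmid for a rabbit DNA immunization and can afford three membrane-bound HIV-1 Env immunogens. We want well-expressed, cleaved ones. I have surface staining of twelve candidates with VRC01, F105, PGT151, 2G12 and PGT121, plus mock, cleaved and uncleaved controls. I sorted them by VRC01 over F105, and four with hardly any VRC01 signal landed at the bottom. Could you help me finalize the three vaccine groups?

Sorting by VRC01 over F105 is customary, but it may have buried good candidates. A shielded CD4 binding site can stain feebly on well-expressed, cleaved Env, even one that VRC01 neutralizes.

Rerank before ordering. Subtract mock, take expression from 2G12 or PGT121, and express PGT151 and F105 separately relative to that marker. Choose three well-expressed Envs resembling your identically normalized cleaved control, with strong PGT151 and little F105, and let the bottom four compete equally. Confirm their cleavage biochemically. Whether this selection improves antibody responses in rabbits remains untested.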